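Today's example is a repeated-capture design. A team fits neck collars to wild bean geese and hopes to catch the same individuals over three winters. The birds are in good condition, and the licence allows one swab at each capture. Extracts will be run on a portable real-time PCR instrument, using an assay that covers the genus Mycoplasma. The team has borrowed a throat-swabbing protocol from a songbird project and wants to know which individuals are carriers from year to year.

A specialist notices at once that the hosts are healthy geese. Their mycoplasmas live mainly in the cloaca and reproductive tract, even without farming or disease. So rotate that swab gently against the cloacal lining, 1–2 cm inside the vent. Throat swabs could miss around nine in ten detectable carriers, and no instrument amplifies DNA you never collected. The evidence is limited and mostly from dead birds, so seek permission to swab some geese at both sites, then compare how many are positive at only one.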